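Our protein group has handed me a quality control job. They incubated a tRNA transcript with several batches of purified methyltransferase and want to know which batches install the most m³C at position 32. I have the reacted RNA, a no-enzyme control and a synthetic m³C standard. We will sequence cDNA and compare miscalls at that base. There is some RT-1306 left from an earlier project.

The leftover tube is tempting, but RT-1306 earned its standing on m¹A, and that need not transfer. At m³C, the M-MuLV derivative ProtoScript II gives good bypass and can leave slightly more mutations, so I am starting there.

I will incubate it in its own buffer with 1 mM dNTPs and 10 mM DTT at 42 °C for an hour, then at 35 °C for 16 hours. I will rank batches by non-C calls over coverage, against the no-enzyme background. Its edge could vary with buffer or sequence, which I can explore by running both enzymes on our standard.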